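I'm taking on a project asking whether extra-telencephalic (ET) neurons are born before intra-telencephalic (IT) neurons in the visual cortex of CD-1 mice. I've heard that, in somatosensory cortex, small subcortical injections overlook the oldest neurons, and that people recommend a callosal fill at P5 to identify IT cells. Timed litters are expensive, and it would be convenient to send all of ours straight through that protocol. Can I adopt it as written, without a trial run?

No, I need a check first. What I've heard holds for the barrel field, mainly in C57BL/6J mice, and I am changing both area and strain. Even there, the fill is a workable method that has not been shown to classify better than exclusion. It also misses the E12.5-born cohort, just as small subcortical injections do. The important safeguard is to leave untraced cells without a class, because calling them IT could distort birth order.

My starting protocol will be the barrel-field one. Each dam gets a single 50 mg/kg intraperitoneal dose of EdU, with litters covering E12.5 through at least E14.5 and the plug morning counted as E0.5.

At P5, 0.5% fluorescent cholera toxin B goes into the callosum at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Each site takes 460 nl, distributed from 1.05 to 1.35 mm deep at no more than 9.2 nl per second. I may have to move those sites to reach visual axons. I'll examine a few pups two hours afterward to see that the tracer is confined to the tract.

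A second color, 27.6 nl, goes into the capsule or peduncle on the other side, which I'll analyze at P10. Poorly filled brains get dropped. The barrel-field standard is label in most upper-layer and layer 5A neurons and around 30% of layers 5B and 6, with hardly any double labeling. I can't assume those proportions for visual cortex.

Then, by tracer and layer, I'll count traced EdU-positive neurons per section for each date and divide by the total over dates. If the untraced cells turn out to matter, I'll stain for NeuN, TLE4 and CTIP2, treat a population mostly carrying the latter two as presumptive ET, and try tracing from the thalamus.

I'll run an E12.5 and an E13.5 pilot litter to check the fill and see which cells escape both labels before committing the rest.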